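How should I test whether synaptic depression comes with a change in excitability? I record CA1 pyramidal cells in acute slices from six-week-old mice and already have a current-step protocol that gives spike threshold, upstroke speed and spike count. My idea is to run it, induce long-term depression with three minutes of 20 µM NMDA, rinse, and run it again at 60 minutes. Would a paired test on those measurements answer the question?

Replace the start of your rinse with 5 minutes of 100 µM APV, delivered from a primed line so that it arrives the moment NMDA delivery ends. Then resume normal perfusion. Use 1.3 mM Mg²⁺ and 1 mM ascorbate in all bath solutions. Synaptic depression still develops, provided APV does not arrive early.

Rinsing alone leaves some neurons irreversibly depolarized, probably because residual NMDA keeps acting while magnesium block is relieved. You cannot get a meaningful threshold from those cells, and dropping them may select for resistant neurons, whose excitability could be atypical.

A paired test is also insufficient. Threshold can climb and the upstroke can slow over an hour without any NMDA. Record time-matched cells given only APV, calculate each cell's change, and compare those changes between groups. Confirm that resting potential has recovered, bearing in mind that recovered cells may still fire less during long steps.

The evidence for washout failure is qualitative, and each ingredient's benefit is unmeasured, so tally cells that stay depolarized in both groups.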